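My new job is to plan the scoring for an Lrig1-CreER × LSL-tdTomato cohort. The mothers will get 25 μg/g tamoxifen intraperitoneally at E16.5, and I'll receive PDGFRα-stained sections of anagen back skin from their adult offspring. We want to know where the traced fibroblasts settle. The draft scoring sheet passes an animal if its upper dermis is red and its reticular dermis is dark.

That requirement for dark reticular dermis would cost me good mice. With induction this efficient, I expect adult label there, in the dermal sheath, and in occasional Sca1+ cells between adipocytes.

My negative control should be about three never-induced animals sharing the cohort's genotype, age and anagen stage. For each mouse, I'll take the red share of PDGFRα+ cells in every compartment, listing sheath separately from reticular fibroblasts, and assign only the excess over those controls to tamoxifen. I'm deleting the reticular criterion and requesting the extra mice.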